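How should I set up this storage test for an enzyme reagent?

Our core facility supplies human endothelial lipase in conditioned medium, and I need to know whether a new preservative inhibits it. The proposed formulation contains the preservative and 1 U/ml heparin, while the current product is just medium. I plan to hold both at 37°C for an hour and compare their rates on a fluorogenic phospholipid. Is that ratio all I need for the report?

Add a vial containing the same heparin but no preservative, and warm it alongside the others. Then calculate the preservative's effect as 1 − (full formulation rate / heparin-only rate) at matching times. Heparin itself can reduce this enzyme's half-life at 37°C from about 25 to about 15 minutes, so your ratio could blame a harmless preservative for a two-thirds loss. Sample at 10, 20 and 30 minutes too, since little activity survives an hour. Those half-lives are provisional, and comparing the new vial with your current product will check them.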